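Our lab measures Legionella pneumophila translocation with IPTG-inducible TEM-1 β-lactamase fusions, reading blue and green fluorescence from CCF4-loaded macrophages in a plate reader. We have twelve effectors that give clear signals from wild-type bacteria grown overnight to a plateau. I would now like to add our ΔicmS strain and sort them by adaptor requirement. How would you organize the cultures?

Dilute both strains, induce during early exponential growth for around 2.5 hours, and harvest in late exponential phase, when Dot/Icm is already active. Confirm by immunoblot that the mutant still has wild-type amounts of DotL.

Growing both to a plateau could make all twelve look dependent, because ΔicmS bacteria degrade this coupling protein as growth stops, weakening export generally. That happens inside the bacterium, so β-lactamase is as vulnerable as any other reporter. Put a RalF fusion on every plate, and bring the harvest forward if it is equally expressed but underperforms in the mutant.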